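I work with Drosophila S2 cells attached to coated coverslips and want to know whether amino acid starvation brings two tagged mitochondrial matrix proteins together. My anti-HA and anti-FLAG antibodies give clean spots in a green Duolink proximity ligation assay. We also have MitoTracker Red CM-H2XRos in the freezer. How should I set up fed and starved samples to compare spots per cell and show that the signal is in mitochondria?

Most people would start by staining every coverslip with MitoTracker, but loading it before fixation can reduce spot numbers, perhaps unequally in fed and starved cells. Instead, seed two parallel sets per condition and run the assay on them together. Calculate spots per nucleus only from the set without dye. Stain the other alive to show location and measure mitochondrial content, switching to immunofluorescence for content if starvation changes membrane potential. Evidence for the loss is thin, so check it in your fly cells by imaging both sets identically.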